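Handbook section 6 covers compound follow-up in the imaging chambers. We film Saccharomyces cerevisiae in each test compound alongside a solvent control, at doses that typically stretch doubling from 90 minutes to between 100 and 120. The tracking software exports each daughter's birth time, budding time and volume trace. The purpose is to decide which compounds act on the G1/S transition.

Judge each compound by how it changes G1 duration among daughters of similar birth size. Slower growth alone barely alters that wait but reduces the volume added, so a volume readout makes ordinary growth inhibitors resemble G1/S accelerators and can conceal true delays.

1. Film untreated cells on carbon sources covering the treated growth rates. Duration plotted against birth size should overlap. Even then, extending this to chemical slowing is an assumption, especially beyond doubling times of 86–124 minutes.
2. Collect at least 100 daughters per condition, excluding births in the last 100 minutes, which would favor short waits.
3. Make ten equal-width bins where the central 80% of treated and control birth sizes overlap, because small newborns naturally wait longer.
4. Average the treated-minus-control differences in median duration. Positive minutes suggest delay, and negative minutes suggest acceleration.
5. Combine binwise rank-sum tests by Fisher's method. Begin with P < 0.001 and require an effect exceeding those between solvent replicates, since false hits still pass.
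6. Consult size-matched volume gain last. Reduced gain with ordinary timing indicates impaired growth.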